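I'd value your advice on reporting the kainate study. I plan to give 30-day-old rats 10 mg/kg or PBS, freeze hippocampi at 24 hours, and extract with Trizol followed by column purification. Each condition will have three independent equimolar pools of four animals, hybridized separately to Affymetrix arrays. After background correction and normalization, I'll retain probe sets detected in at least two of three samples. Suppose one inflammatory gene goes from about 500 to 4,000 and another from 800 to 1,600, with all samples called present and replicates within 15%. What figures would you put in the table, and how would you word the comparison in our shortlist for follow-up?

The ratios are 4,000/500 = 8 and 1,600/800 = 2, provided these are linear, normalized intensities. The main question is whether the denominators can be trusted. An inflammatory gene that is essentially off in controls can give an arbitrary fold change, because its baseline is mostly noise. Here both genes are called present in every sample and replicate closely, so that concern does not apply. Even opposing 15% errors would leave the ratios at roughly 6 to 11 and 1.5 to 2.7, which are well separated.

Probe sets also differ in affinity, and arrays can compress large changes. Affinity largely cancels when each gene is compared with its own control, although it prevents comparison of absolute abundance between genes. Compression would have to understate the second gene's response about fourfold relative to the first to erase the difference, which is unlikely at these moderate intensities.

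Pooling conceals variation between animals, including differences in seizure severity. However, three independent pools in close agreement support the average response, with n = 3 pools per condition.

The table should therefore show PBS and kainate means of about 500 and 4,000 for the first gene, with an 8-fold increase (log2 ratio 3.0), and 800 and 1,600 for the second, with a 2-fold increase (log2 ratio 1.0). Each row should include the probe set identifier, standard deviations, detection calls (3/3 in each condition) and the adjusted P value from the array analysis. The shortlist could read: “Both transcripts increased in whole hippocampus 24 hours after kainate, the first approximately 8-fold and the second approximately 2-fold relative to PBS. The first showed the larger relative induction and is the higher priority by effect size for qPCR confirmation.”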